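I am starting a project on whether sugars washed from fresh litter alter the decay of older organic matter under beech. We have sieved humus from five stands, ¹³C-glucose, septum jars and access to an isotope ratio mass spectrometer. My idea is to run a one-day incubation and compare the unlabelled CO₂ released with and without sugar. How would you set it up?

Run ¹⁵N pool dilution beside your carbon measurements, and judge decay from the two together. When microbes adopt glucose as their fuel, they may still degrade humus to obtain nitrogen. Native respiration can then decline while gross nitrogen mineralisation multiplies, so CO₂ alone could give you the wrong direction. Net ammonium change misses whatever the cells take up.

1. Choose several glucose doses between roughly 20 and 1,300 mg/kg, plus water. Allow one gas jar and three extraction jars per stand and treatment, all equally moist.
2. Test the largest dose beforehand. If ammonium becomes too scarce to analyse, shorten the interval.
3. Dose the gas jars, and read CO₂ and its atom% ¹³C, A, after 4 and 24 hours.
4. Dose the extraction jars likewise, thoroughly mixing in 99 atom% ¹⁵NH₄Cl at about 3 mg N/kg. A larger addition could blunt the response.
5. At 0, 4 and 24 hours, extract one set by shaking 10 g with 50 mL of 1 M KCl for an hour, then filter.
6. Diffuse with MgO onto acid traps for about three days. Determine ammonium-N per soil mass, M, and its ¹⁵N atom% excess, E.

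Native CO₂ equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Gross mineralisation over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) when M holds steady. This assumes constant rates and no release of immobilised label, so stop at about a day and compare your two intervals.

Present each flux minus its water control. Agreement strengthens your conclusion about decay. If respiration drops and mineralisation climbs, call it decoupling and make no claim that decay slowed.

Microbial turnover or selective feeding on nitrogen-rich compounds could also supply extra ammonium, and neither flux predicts long-term storage. The pattern has little testing across sites, so examine your stands individually, especially any rich in nitrogen.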